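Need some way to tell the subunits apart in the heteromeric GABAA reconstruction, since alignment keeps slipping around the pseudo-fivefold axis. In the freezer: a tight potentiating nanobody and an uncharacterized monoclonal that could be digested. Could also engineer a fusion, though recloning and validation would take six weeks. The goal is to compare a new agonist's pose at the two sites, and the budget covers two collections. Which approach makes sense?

I'd make Fab from the monoclonal, provided it passes about a week of checks. A Fab adds roughly 50 kDa, usually plenty to break the pseudosymmetry. The nanobody is a riskier first choice because potentiation could change the very poses you want to compare.

Before booking a collection, check these:

- Confirm binding to folded receptor by SEC or FSEC, and test subunit specificity on cells expressing different combinations. Staining of unpermeabilized cells also excludes an epitope in the flexible intracellular loop, which would be useless for alignment.
- Isotype it and run a pilot digest, starting with cysteine-activated papain at 1:100 by weight for 2 to 4 hours at 37 °C. Ficin often works better for mouse IgG1. Remove Fc and intact IgG, then polish by SEC.
- Measure your agonist's concentration-response curve with and without saturating Fab. You want little change in EC50, maximum response or desensitization.

If it passes, use a two- to threefold molar excess per epitope with saturating agonist, and look for a well-defined Fab in screening 2D classes. Refine in C1, then locally refine the extracellular domain. Verify the register using glycans, particularly the alpha subunit glycans in the vestibule. Keep the second collection for more particles or tilted data.

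If the Fab fails, use the nanobody, provided it is subunit specific and binds clear of the agonist pockets. At about 15 kDa it is a weaker marker, but it can be enough. Preincubate with saturating agonist before adding it, because even a distant potentiator added first may close loop C on a beta subunit it touches and keep agonist out of that site. Before modeling the ligand, check for its density in both pockets at the same contour, since a closed pocket can be empty. You would then report the poses as those of a potentiator-bound receptor, ideally supported by mutating key contacts. The fusion is worth six weeks only if the Fab fails and the nanobody is unsuitable or you need an unmodulated structure.

Meanwhile, try C5 symmetry expansion of your existing particles, followed by classification without alignment using an extracellular mask that includes the glycans. That sometimes recovers the register for free. Keep only one orientation per particle afterward.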